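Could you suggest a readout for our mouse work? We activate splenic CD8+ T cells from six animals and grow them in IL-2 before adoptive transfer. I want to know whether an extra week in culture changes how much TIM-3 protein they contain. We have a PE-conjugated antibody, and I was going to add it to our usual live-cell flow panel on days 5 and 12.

Measure surface and total TIM-3 together. In human CD8+ cultures grown in IL-2, surface signal can fall while total protein rises, because older effectors hold much of it inside. Mice may differ, but your panel alone cannot tell.

At each harvest, surface-stain two aliquots, then fix and permeabilize both. Restain only one with the same conjugate to obtain the total. Subtract matched backgrounds from the medians and calculate day 12/day 5 for each readout in each mouse. Answer your question from the total ratio, and confirm it by immunoblotting whole-cell lysates.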